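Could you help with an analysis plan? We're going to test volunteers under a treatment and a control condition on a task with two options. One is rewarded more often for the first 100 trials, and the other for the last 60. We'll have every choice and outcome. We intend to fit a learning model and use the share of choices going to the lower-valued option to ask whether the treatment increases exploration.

That share is ambiguous after the reversal. When the fitted values cross, returning to the old favourite scores as exploration whatever caused it. In a basal ganglia model, a shift towards habit raises the score dozens of trials later, so discarding early trials won't settle it.

1. Calculate the treatment difference on the pre-reversal plateau and again late after reversal. Similar rises favour general randomness. A rise only afterwards, in runs on the old favourite, leaves habit or slow relearning open.
2. Try a choice trace first. Update the chosen value by Q ← Q + α(r − Q), with reward r. Update both traces from zero by H ← H + η(c − H), with c = 1 if chosen and 0 otherwise. Fit P(old) = logistic(βΔQ + κΔH), using old minus new and estimating η.
3. Compare models in which treatment changes κ (habit), β (randomness) or α (learning).
4. Neither the comparison nor the trace has been validated, so run simulated agents of all three kinds through everything.

Unless you can distinguish those agents, report a "lower-value choice rate" with the competing explanations.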